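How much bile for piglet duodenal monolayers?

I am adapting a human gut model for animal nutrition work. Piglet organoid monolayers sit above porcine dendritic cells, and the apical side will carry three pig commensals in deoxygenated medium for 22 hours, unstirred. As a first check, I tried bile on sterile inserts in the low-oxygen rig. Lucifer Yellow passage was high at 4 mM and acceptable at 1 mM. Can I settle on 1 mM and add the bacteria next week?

Best answer: Add the bacteria before you settle. Your sterile inserts tested a condition you will not use. In human cultures of this design, bile can kill hypoxic epithelium and unchecked commensals can break it, while both together leave it intact. Dropping to 1 mM could simply let your strains overgrow. Support for this is thin even in human cells, so check it in pig cells directly.

Prepare 0, 1, 2, 4 and 8 mM bile salts with a quarter as much phosphatidylcholine. Run each with and without your inoculum in the rig, with dendritic cells throughout. Stain for live and dead cells, and calculate dye permeability as basal volume × basal concentration / (area × time × apical concentration). Collect basal cytokines and viability qPCR counts too.

Your benchmark is the hypoxic insert with neither bile nor bacteria. Among inoculated doses matching it within replicate scatter, choose the one nearest your piglets' fasting level (about 4 mM in humans), even if its sterile partner dies. A declining strain only matters if you need it. Retest if you introduce strong bile deconjugators.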